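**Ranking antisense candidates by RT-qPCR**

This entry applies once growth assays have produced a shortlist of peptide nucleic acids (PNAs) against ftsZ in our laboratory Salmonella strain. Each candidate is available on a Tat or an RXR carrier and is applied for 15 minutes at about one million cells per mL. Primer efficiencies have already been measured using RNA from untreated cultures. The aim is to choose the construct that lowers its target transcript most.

A fair ranking needs RNA of comparable quality from every treatment. Quick lysis in hot formamide can leave Tat-PNA samples with strongly displaced 23S and 16S bands, even after a column. The effect on qPCR is unknown, so settle the extraction first.

1. Set up about five million cells for every targeting conjugate, plus scrambled conjugate, free peptide and untreated controls. Each complete conjugate needs checking, because normal RNA after free Tat or RXR-PNA does not clear Tat-PNA.
2. Add RNAprotect Bacteria and wait 10 minutes to stabilize transcripts. Collect the cells at about 21,000 × g for 20 minutes at 4°C.
3. Take up each pellet in TE (pH 8.0) containing 0.5 mg/mL lysozyme. Leave it for 5 minutes at room temperature, with three brief vortexes. This is the decisive step, since mild lysis avoids the displacement.
4. Mix in 3.5 volumes of RLT to inactivate nucleases.
5. Add absolute ethanol at 1.5 times the mixture's volume and purify on miRNeasy columns. The resulting 60% ethanol retains short RNAs.
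6. Separate equal masses (60–100 ng) on 6% polyacrylamide with 7 M urea and stain with SYBR Gold. Look for rRNA level with the untreated lane. Support for this procedure is limited to one strain at low density, so always include the gel.
7. If bands are displaced, divide a treated culture between lysis methods and keep the columns identical. Displacement shared by the scrambled control and lost on changing lysis points to the preparation.
8. Once the bands agree, treat with DNase and run RT-qPCR with controls lacking reverse transcriptase, which reveal leftover DNA. Normalize to stable reference genes and rank each candidate against the scrambled conjugate with the same carrier, so that carrier effects are not counted as knockdown.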